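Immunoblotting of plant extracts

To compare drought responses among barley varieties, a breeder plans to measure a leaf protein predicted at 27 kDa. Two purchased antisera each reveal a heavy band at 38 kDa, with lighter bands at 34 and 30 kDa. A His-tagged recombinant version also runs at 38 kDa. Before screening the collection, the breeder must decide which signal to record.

Each of the three bands needs its own test. Antisera raised against overlapping regions can share an abundant off-target, and a tag can retard the standard beyond its added mass, creating a convincing but false match. The leaf protein could be one of the lighter, lower bands.

Check both immunogens and obtain an antibody to an unrelated region. Express the protein without its tag as a position reference. Then probe equal loads of normal and verified knockout or silenced leaves with every antibody. Record the band that declines on depletion, is recognized through unrelated regions and migrates consistently with the untagged protein.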